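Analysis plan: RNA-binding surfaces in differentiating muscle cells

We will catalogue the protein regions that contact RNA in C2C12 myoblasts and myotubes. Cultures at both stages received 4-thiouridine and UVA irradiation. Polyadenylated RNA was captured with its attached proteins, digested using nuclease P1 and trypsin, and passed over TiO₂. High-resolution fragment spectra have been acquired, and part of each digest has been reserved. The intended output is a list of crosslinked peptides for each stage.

**Required adducts.** Every crosslink search will include the single-nucleotide diphosphate, 4-thio-UMP − H₂S + HPO₃ (C9H12N2O11P2, +385.9916 Da), and the corresponding monophosphate (C9H11N2O8P, +306.0253 Da). This is the most consequential choice in the plan. Although P1 yields 5′-monophosphates, the diphosphate can form the largest class of identifications. A list limited to one phosphate per nucleotide would miss it, even with dinucleotides included.

**Pilot.** We will additionally test the monophosphate extended by C (+611.0666 Da), U (+612.0506 Da), A (+635.0778 Da) or G (+651.0727 Da), and variants gaining HPO₃ (+79.9663 Da) or retaining H₂S (+33.9877 Da). To limit false matches, only additions with persuasive spectra will go forward.

**Fragmentation.** Adducts will be treated as cleavable. We will compare remnant sets drawn from the intact adduct, its phosphate-loss products, the base (+94.0167 Da) and complete loss, adopting whichever maximises spectrum matches at 1% false discovery rate.

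**Peptide settings.** All residues will be eligible for crosslinking. Three missed cleavages will be allowed, since most crosslinked peptides contain at least one, especially those linked through lysine or arginine.

**Phosphate position.** Protein phosphorylation will be excluded from the crosslink search. Because a monophosphate adduct on a phosphopeptide equals the diphosphate assignment in mass, reported sites will need several fragment ions showing that any serine, threonine and tyrosine residues are unphosphorylated.

**Enzymatic control.** Reserved material will be processed with and without lambda phosphatase, which has little activity on nucleotides. A separate search must show that ordinary phosphopeptides have fallen sharply. We expect the diphosphate to persist, indicating a nucleotide-bound phosphate. If it disappears as well, we will suspect phosphopeptides. This control addresses the class and does not validate individual sites.

**Limits.** The diphosphate's origin is unsettled, and evidence of its dominance is confined to one laboratory's yeast work. We will report adduct frequencies for both stages and reassess them if the nuclease, enrichment or phosphatase changes.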